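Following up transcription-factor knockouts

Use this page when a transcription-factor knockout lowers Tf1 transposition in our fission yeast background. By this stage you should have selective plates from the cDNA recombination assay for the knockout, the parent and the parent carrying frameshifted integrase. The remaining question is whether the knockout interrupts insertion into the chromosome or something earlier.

Recombinant colonies arise when cDNA is made, enters the nucleus and recombines. Integrase increases their number without needing catalysis, perhaps by protecting cDNA, though that is unproven. A frameshift forfeits this help and understates what an insertion-only defect should yield.

1. Include several stable, integration-dead active-site mutants, because they retain the protein's help.
2. Count recombinants per viable cell in parallel liquid cultures with the same reporter, because patches can miss even fourfold changes.
3. Call the active-site mean B and the knockout value R, both as fractions of wild type. Expect B around two-thirds, but measure it, since few alleles underlie that estimate.
4. Require R to clear a cutoff just under B, chosen from allele and replicate spread. A knockout that ties the frameshift has R/B near two-thirds, too low to blame insertion alone.
5. Measure Gag, integrase and mature cDNA, because passing does not guarantee normal production. Set aside knockouts with at least twofold protein losses.
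6. Retest with frameshifted Tf1. A fall to the parent's frameshift level attributes the surplus to integrase and supports a late-step candidate.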